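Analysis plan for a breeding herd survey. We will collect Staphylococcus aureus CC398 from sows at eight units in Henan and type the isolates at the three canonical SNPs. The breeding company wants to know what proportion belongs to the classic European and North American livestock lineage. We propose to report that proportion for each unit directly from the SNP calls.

Each call reflects variants inherited along one branch of the CC398 tree. Members of the classic livestock lineage give the livestock pattern, and isolates on other branches give the pattern conventionally named "human".

This causes trouble when the calls are used to assign a host source. In China, a separate, mostly animal clade receives the same human call as hospital MRSA, and telling them apart takes a regional tree supported by gene content.

Our endpoint, however, is membership of the classic lineage. The SNPs identify that lineage correctly, including in Chinese pigs. An isolate outside it counts the same way whether it belongs to the regional animal clade or came from a stockman, so further analysis would not alter the proportion.

We will therefore type every isolate with the usual controls and repeat any incomplete calls. For each unit, we will divide the number with the livestock pattern by the number successfully typed. The results will be reported directly from the SNPs as "classic livestock lineage" and "other CC398".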